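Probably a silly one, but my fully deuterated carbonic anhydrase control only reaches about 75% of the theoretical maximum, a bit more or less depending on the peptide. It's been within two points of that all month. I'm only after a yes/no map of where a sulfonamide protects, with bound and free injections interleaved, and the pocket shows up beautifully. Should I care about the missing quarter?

No, you can carry on. The missing quarter is back-exchange, the deuterium lost to ordinary water during quench, digestion and chromatography. Recovering 75% is typical, and the variation between peptides is expected because loss depends on sequence and retention time. Staying within two points all month shows that your system is well controlled.

A given peptide loses essentially the same fraction in the bound and free samples, and interleaving takes care of drift. Your differences are therefore about a quarter smaller than they were in solution, but they fall in the same places, so a yes/no map needs no correction.

When you write it up, report uptake as uncorrected and quote about 25% back-exchange. Keep the control data too, since they'll let you correct each peptide if you ever want absolute deuteration levels.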